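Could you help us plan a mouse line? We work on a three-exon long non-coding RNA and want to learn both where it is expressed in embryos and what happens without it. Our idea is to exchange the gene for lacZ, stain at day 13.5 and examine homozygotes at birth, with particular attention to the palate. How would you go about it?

Make a direct comparison of staining with the endogenous RNA your first experiment on the new line. A birth defect won't validate the stain, because an allele can be a good knockout and a failed reporter. At Hotair, replacing 2.3 kb from exon 1 has exactly that outcome, while replacing 0.43 kb from exon 2 gives the same phenotype with faithful embryonic staining.

Exon 1 replacements do stain specifically at many other mouse lncRNA genes, so your design is a sensible start. If a line already exists, get its breakpoints and staining record before building.

At day 13.5, stain heterozygotes, wild-type littermates and a proven lacZ line together. Run in situ hybridization on matching embryos, including palate sections. Agreement validates the reporter at that age. Missing or misplaced blue, with RNA present and sound controls, implicates the allele.

If that happens, try starting in exon 2 and repeat the comparison. The remaining RNA might retain function, so keep your full deletion and compare the newborns. Use the full deletion for the null phenotype, and map expression with the allele that matches the RNA.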